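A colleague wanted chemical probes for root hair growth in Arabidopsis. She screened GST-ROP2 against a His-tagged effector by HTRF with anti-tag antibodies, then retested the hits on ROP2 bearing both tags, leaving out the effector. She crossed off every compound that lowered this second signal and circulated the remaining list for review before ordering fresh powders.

The exclusions are premature. ROP2 was present in the retest, so this filter may have removed the very compounds that bind it. She should restore them provisionally and titrate them against His-tagged GST, matching the dual-tagged ROP2 wells in protein concentration, antibodies and buffer. Inhibition there at similar potency to the screen warrants rejection. A flat curve warrants thermophoresis or SPR with GST-free ROP2. How often such compounds prove to be specific binders is unknown, so she needs that measurement before calling any of them a ligand.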